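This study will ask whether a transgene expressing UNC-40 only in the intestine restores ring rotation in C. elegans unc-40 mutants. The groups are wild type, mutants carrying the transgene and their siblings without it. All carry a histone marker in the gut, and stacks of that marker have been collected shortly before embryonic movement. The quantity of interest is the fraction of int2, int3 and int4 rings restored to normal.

Rescue will be judged from cell boundaries, which requires new imaging. Unrotated rings can contain dorsal and ventral nuclei, so the histone stacks could make even unrescued mutants appear largely normal.

All groups will carry contrasting intestinal and general membrane labels. We will image about every eight minutes from before 340 minutes into the 395–440 minute scoring window. In transverse sections, the ventral neurons and the hypodermis between the dorsal muscles will define the midlines.

A ring will count as rotated only if both boundaries move in the same sense and leave one cell dorsal and the other ventral. Rings with boundaries near the midlines, or only one displaced edge, will not qualify. Direction will come from tracking the original right cell. Only clockwise turns, viewed from the anterior, will count as normal, because mutant int2 sometimes turns backwards. Second rings with three or four cells will be listed separately as intercalation failures.

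We will compare proportions ring by ring across stage-matched groups, allowing for some incomplete wild-type rotation. Unless int3 and int4 nearly always fail in siblings lacking the transgene, we will review our scoring before interpreting rescue.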